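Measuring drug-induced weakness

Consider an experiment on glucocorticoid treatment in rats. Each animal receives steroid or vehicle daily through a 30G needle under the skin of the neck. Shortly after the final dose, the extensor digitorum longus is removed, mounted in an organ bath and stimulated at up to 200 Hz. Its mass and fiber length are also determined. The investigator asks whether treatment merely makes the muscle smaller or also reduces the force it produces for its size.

The delivery route determines whether dosing itself affects the measurement. A needle passed twice along a small isolated muscle just before testing can remove roughly three tenths of its maximal force without delivering anything. Such experiments need a needle-only control. In this example the needle enters the skin of the neck, leaving the tested fibers intact, and the standard comparison with vehicle is sufficient.

Calculate cross-sectional area in cm² as mass in grams ÷ (fiber length in centimeters × 1.06 g/cm³). Divide maximal tetanic force by this area to obtain specific force. Then compare mass, absolute force and specific force between groups, treating the animal as the experimental unit.

Lower mass and absolute force with unchanged specific force indicate that lost size accounts for the weakness. Lower specific force indicates that the remaining tissue is also weaker. Vehicle muscles should reach the laboratory's customary values, and no correction for puncture should be applied. If they fall short, review the dissection and bath conditions.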